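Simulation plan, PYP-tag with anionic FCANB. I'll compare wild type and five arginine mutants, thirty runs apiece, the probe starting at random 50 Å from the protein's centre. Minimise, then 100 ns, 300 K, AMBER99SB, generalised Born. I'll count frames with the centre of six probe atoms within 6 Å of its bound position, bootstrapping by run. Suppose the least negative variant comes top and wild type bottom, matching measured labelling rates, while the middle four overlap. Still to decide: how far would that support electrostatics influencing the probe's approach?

It would give good qualitative support, provided the bootstrap interval for the difference between the extremes excludes zero. Making the protein less negative should reduce repulsion of an anionic probe, and that predicts both more frames near the site and faster labelling. Random distant starts avoid building in the result, and resampling whole runs respects the correlation between frames. The middle four are simply unresolved, so I won't rank them.

Could continuum water mislead me? Generalised Born omits individual bridging waters and can overstabilise salt bridges, which would matter for an exact bound pose or binding energy. My measure only asks whether the probe gets within 6 Å, and long-range charge interactions are what a continuum handles reasonably well. All six proteins also share the same pocket, probe and solvent model. Errors in local contacts could change the size of the gap, but are unlikely to reverse the extremes, whose order the measured rates independently support.

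I'll keep the plan and report that outcome as evidence that reduced electrostatic repulsion favours the probe's approach.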